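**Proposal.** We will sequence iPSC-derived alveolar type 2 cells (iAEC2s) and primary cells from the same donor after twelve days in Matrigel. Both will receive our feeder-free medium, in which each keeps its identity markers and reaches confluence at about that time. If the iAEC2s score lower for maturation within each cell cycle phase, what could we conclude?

**Review.** Inherited differences between donors are no concern, since there is only one donor.

I did pause at the common protocol, because one setting can misrepresent whichever subject it fits badly. In gait analysis, a single fitting window covers different phases of signals that level off at different times.

Such bias requires a poor fit. It arises when iAEC2s share the MRC5 fibroblasts that primary cells need in CK+DCI medium: SFTPC falls and KRT17-positive transitional cells appear. That comparison calls for feeder-free iAEC2s and staggered plating.

Your medium, however, preserves both populations without feeders, and they fill their wells together. Plate them on the same day and capture on day twelve. A lower score would support the conclusion that this line is less mature than its cultured primary counterpart.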